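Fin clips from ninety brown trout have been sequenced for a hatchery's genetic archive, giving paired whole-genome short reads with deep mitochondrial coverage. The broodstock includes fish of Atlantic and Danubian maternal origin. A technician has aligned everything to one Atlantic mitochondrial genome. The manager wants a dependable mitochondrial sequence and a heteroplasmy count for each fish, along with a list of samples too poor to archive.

**Question 1. Which fish are likely to look worst, and should they be rejected?**

Expect the Danubian fish to show more mixed and missing positions, but reject none yet. A reference from another deep lineage can inflate both counts despite high depth, strict mapping quality and a 15% threshold. One untested explanation is that genuine reads are lost in divergent stretches, leaving nuclear copies of mitochondrial DNA with a larger share. Filtering now could strip good Danubian samples from the archive.

**Question 2. How should the reads be processed?**

The essential step is to give each fish a reference from its own lineage. Assign lineages with a coding-region tree from the existing alignments. For each lineage, select a complete sequence near its root, avoiding gaps, nonsense variants, numerous private mutations and clustered reversions.

Align every fish to each reference separately under identical settings. Retain deduplicated, properly paired primary alignments with mapping quality above 30. Set minimums of 20 for base quality, five for depth and 0.15 for minor allele fraction. Tally mixed and missing coding positions, then compare references within each lineage by a paired rank test. If both lineages do worse on the other's reference, that is evidence of bias. Carry only the matched alignments forward and compare the lineages again.

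**Question 3. Which samples finally fail, and what remains uncertain?**

A sample fails if either matched count exceeds the upper quartile plus 1.5 times the interquartile range. Use pooled limits if the lineages' distributions agree and separate limits otherwise. Present heteroplasmy with and without the failures.

A gap that closes on remapping suggests an artifact without proving that true heteroplasmy is equal. Surviving calls may still be contamination or nuclear copies. Support for this procedure is limited, and shallow lineages or a reference including nuclear sequence may lessen the effect, so let the reciprocal alignments show its size in trout.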